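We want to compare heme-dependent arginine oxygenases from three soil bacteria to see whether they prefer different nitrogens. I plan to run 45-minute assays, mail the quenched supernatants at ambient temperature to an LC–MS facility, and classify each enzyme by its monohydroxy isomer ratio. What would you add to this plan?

Check what standing does to each enzyme's samples first. In supernatants of this kind, dihydroxyarginine vanishes within a week at room temperature and monohydroxy signal accumulates, presumably through nonenzymatic breakdown. Run pilot reactions at the facility and analyze sealed, protein-free aliquots immediately, after 45 minutes and after a week. Follow each isomer by MS/MS against an internal standard. Where an isomer's 45-minute gain explains its fresh level as dihydroxyarginine falls, do not count it toward site preference. Classify the enzymes from fresh, early time points.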